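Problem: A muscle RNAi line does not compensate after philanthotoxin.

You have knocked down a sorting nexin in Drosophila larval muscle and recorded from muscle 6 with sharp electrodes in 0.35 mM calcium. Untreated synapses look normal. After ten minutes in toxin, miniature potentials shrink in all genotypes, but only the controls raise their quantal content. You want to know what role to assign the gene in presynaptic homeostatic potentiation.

Reporting "required for induction" could be wrong. Even with muscle-only RNAi and normal baseline release, compensation that is absent in low calcium can return at physiological levels.

Repeat both genotypes, with and without toxin, at 1.5 mM calcium under two-electrode voltage clamp, keeping magnesium unchanged. Divide mean evoked by mean miniature amplitude. Full compensation doubles this ratio when miniatures halve.

Then incubate with toxin at 0.3 mM, switch to 1.5 mM and record immediately. Full compensation indicates intact induction with calcium-sensitive expression. Failure throughout, while controls compensate, shows a requirement across that range without identifying the stage.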